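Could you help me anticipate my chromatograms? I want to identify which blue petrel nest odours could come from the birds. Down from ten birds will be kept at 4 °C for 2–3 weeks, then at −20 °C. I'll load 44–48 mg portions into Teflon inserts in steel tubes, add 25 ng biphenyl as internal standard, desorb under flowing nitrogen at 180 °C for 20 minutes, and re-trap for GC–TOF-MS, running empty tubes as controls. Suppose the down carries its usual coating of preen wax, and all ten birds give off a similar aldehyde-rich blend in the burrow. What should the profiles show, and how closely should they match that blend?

I'm comparing what birds release at body temperature or below with what waxy down releases at 180 °C. That heat mobilises lipids that barely evaporate in a burrow, and it breaks existing lipid hydroperoxides into aldehydes, even under nitrogen. If wax is roughly 1% of the down, each tube holds about 450 μg, so releasing or converting just a thousandth gives nearly twenty times the internal standard. That could easily swamp trace odorants.

Would the error cancel? Empty tubes contain no wax, and stable biphenyl cannot track aldehyde formation. Agreement among ten birds wouldn't help either, because similar wax gives similar artefacts. Weeks at 4 °C also allow volatile loss and oxidation, probably a smaller distortion, but one that supplies more precursors for the heating step.

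I expect similar profiles across birds, dominated by wax-related material such as esters, fatty acids and hydrocarbons, possibly with overloading and carryover. They should match the burrow blend poorly. Aldehydes will probably appear, but I couldn't tell which were naturally emitted or trust their proportions. I would instead collect headspace from fresh or promptly frozen down at about 30–40 °C onto a sorbent, desorb only that sorbent, and compare it with burrow air trapped the same way.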